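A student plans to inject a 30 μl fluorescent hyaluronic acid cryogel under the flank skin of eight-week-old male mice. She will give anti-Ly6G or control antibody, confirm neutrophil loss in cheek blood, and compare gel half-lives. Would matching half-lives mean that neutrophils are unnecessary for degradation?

Only blood is being counted, yet depleted implants keep about one-sixth of their neutrophils. Signal loss reflects local activity, which need not be proportional to cell number. Matching half-lives therefore fit two possibilities: a few neutrophils suffice, or other cells do the work.

It follows that she must count in and around both groups' gels, using intracellular Ly6G, on day 1 and near the control half-life. If neutrophils remain, she should test oxidase deficiency and irradiation with marrow recovery. Since both also impair macrophages, she should delete gp91phox by lineage before naming a cell.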